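Where does the error go when a model is told something untrue? I've been reading about protein unfolding curves fitted as though the whole molecule melted at once. Stiffen one peripheral helix and the fit may credit the entire protein with a big stability gain, probably because several melting events overlap in the signal.

Then there's NMR relaxation dispersion, used to measure peptide binding. The fit normally gives free and bound protein one signal decay rate. If the bound form really decays much faster, the fitted bound fraction drops and affinity is underestimated. So in both cases the error moves into a number left adjustable, and the curve still looks fine.

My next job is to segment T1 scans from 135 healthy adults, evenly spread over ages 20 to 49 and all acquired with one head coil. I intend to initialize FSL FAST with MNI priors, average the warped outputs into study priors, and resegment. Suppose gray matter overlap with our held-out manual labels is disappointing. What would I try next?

I'd be telling all 135 fits the same thing in advance, so they could all give way in the same direction. MNI is my single melting event or my shared decay rate, and the tissue fractions are where its error would land. Neither reading tells me which way, but MNI initialization appears to overlabel white matter at the expense of gray. I could waste weeks refining registration and only sharpen that mistake.

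The NMR remedy involves freeing the assumption, but here dropping the atlas after initialization isn't enough. Seeding alone can bias FAST, and my average would carry some of that forward. So I'll rebuild from prior-free, native-space segmentations, with three decade templates of 45 scans each, averaging the warped partial volume maps by tissue. I'll supply those priors through `-A` and `-a`, and set `-P`, since age matching has no demonstrated benefit at initialization alone. Then I'll compare gray matter Dice overlap with the MNI-seeded and prior-free versions, where the rebuilt priors should come out ahead.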